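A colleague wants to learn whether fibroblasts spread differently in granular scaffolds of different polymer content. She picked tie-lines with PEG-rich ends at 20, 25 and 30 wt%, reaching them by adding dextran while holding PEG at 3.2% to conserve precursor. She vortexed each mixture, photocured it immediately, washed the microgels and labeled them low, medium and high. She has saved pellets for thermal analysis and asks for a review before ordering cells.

These scaffolds probably have similar polymer contents, so finding no difference in spreading would say little about fibroblasts. Endpoints describe equilibrated phases. Vortexing seems to partly homogenize them, and pellets cured straight afterward follow overall PEG, which she held constant.

She should first run the saved pellets, swollen and identically packed, dividing mass lost at about 350–425 °C by wet mass. Evidence for this behavior is limited, and her batches make a good check. If content does follow the endpoints, her process may be nearer equilibrium.

Otherwise, she should remake the series at about 2.4, 3.6 and 5.2% overall PEG, well inside the two-phase region with the dextran-rich phase in excess. Curing must stay prompt, because long waits raise content. A straight line of measured content against overall PEG, with an intercept, will then locate her three levels.

Similar content does not guarantee similar mechanics. Stiffness tends to fall as the dextran-rich to PEG-rich volume ratio rises, so she should measure annealed scaffolds by rheology before interpreting any cell response.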